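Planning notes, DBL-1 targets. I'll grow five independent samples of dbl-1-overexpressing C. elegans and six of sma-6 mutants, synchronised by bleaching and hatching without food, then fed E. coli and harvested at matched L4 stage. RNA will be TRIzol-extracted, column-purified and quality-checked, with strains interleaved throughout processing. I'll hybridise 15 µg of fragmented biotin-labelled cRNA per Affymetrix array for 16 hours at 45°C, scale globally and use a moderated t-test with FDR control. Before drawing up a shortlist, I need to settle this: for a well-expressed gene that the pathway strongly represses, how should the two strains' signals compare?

The expected direction follows from the pathway. DBL-1 is the ligand and SMA-6 its type I receptor, so the overexpressing strain has high signalling and the mutant has little. A repressed transcript should be scarce in the first and abundant in the second.

Could the measurement reverse that? Each sample is labelled with the same chemistry and hybridised to its own array, so there is no dye bias. Probe affinity and transcript-specific labelling efficiency are shared between strains and largely cancel for a given gene, while interleaving prevents processing batches from tracking genotype. Saturation could compress the difference for a very abundant transcript, but would not invert it.

Global scaling is the less automatic cancellation, because it assumes that overall transcript distributions are similar. Long and small worms differ in RNA yield and somewhat in tissue proportions. Equal cRNA loading removes the yield difference, leaving a measure of relative abundance. Tissue composition could shift that modestly, but erasing a roughly fivefold effect would require an opposing bias of the same size, which is implausible between stage-matched worms. Small differences in age within L4 matter more for genes that oscillate with the moult, particularly collagens, so those candidates deserve a check against moulting-cycle markers. This does not alter the expected direction for a true target.

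A well-expressed, strongly repressed gene should therefore give a clearly higher signal in sma-6 mutants than in dbl-1 overexpressors, plausibly by severalfold. With the contrast defined as log2(overexpressor/sma-6), shortlist negative values that pass the FDR threshold. Require reliable detection in sma-6 only, since a good target may approach background in the overexpressor. The comparison spans both extremes of signalling, so it will not show where wild type lies or whether repression is direct.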